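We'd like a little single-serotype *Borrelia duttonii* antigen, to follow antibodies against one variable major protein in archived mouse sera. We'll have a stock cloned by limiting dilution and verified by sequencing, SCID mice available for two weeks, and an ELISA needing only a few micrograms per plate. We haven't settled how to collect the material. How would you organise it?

A mixed starting stock is what most people would ask about, and your cloning and sequencing answer that.

What remains open is the interval between verification and use. Cells with a built-in means of varying keep using it when outside pressure is withdrawn, so purity at the start needn't last.

Your spirochetes can exchange their surface protein, and new versions could accumulate beside the original. Antibodies against them might then make the response to your chosen protein look stronger or longer-lived than it is.

Its relative *B. hermsii* usually gives detectable mixtures by day 10 in SCID mice, judging from limited evidence. Why so readily is unknown, so treat this as grounds for checking your species. Save inoculum DNA and compare its expressed vmp sequence with serial pilot samples, looking for overlapping peaks. Begin at day 3, although that suggestion comes from *B. hermsii* in immunocompetent hosts. Take the earliest harvest that covers your plates, type each animal's material separately, pool only what passes, and verify the protein by immunoblot.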